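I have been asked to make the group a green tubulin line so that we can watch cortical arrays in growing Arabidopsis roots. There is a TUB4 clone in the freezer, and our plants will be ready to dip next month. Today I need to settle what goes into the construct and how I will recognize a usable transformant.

My instinct is to tag the clone as it is, but unmodified GFP-TUB4 labels aerial tissues and remains cytosolic in roots. I cannot expect to screen my way past that, and pushing expression with 35S would cost growth and survival.

The decision that counts is therefore one residue. I will convert Thr166 to alanine, taking tubulin's own starting methionine as position 1, because that gets the fusion into root microtubules. The rest is ordinary: about 1.5 kb of TUB4 promoter, then GFP, then the complete T166A coding sequence.

I will inspect root cells in around ten independent lines for crisp filaments on a dim background, with an unmutated fusion for reference. My score will be filament crossings per unit length of a line across the cell, and I will match the peaks to antibody staining.

Reports of normal growth are only qualitative, so I will measure elongation, skewing and cell-file twisting against untransformed seedlings. Anyone borrowing the line for dynamics, NEK6 or tubulin phosphorylation will need an independent marker too.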